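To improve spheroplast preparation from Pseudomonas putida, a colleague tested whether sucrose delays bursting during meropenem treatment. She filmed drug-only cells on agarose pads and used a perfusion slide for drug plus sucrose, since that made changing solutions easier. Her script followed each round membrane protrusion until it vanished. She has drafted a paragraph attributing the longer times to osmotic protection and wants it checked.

The attribution is premature because only the sucrose cells experienced flow. Gentle perfusion can separate a bulge from its cell. The freed bulge no longer grows toward rupture, and the script may keep timing it long after the parent has lysed. That would say little about obtaining intact spheroplasts.

The essential addition is a sucrose-free run on the perfusion slide, matched for flow rate, meropenem and solution change. Protection should be estimated against this run.

The tracks also need rescoring. A visible gap or independent motion should be entered as detachment, with the later fates of bulge and parent recorded separately. Vanishing counts as rupture only when the bulge bursts, whereas washing out of view calls for censoring. She should report how often detachment occurs in each arm and display lifetimes with and without it. It must remain a competing outcome, since discarding those tracks preferentially removes long-lived bulges.

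How much detachment matters in this species is uncertain. If connected bulges in the control also outlast those on pads, she should examine other platform differences and repeat with the pump stopped.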